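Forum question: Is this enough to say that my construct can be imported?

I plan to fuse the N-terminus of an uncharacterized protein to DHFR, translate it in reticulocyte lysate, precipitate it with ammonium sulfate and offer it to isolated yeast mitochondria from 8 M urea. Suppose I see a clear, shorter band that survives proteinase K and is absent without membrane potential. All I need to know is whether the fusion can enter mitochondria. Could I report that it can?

Best answer: Yes, that result would answer your question.

Your preparation does matter when the amount imported is the point. With reticulocyte-translated DHFR fusions and yeast mitochondria, precipitation followed by urea lowers import with the strong Oxa1 and Su9 presequences and raises it with the weak Atp5 presequence. That is enough to erase Oxa1's advantage over Atp5, so presequences should be compared untreated. A blank lane from treated material would also be poor evidence that a protein cannot enter.

You, however, are asking a yes-or-no question and supposing a clear positive. Whichever way the treatment shifts your construct's efficiency, the molecules that were processed and protected in a potential-dependent way got in. Run the assay as usual:

1. Prepare the precursor as planned, and save some for an input lane so that you can recognize the unprocessed form.
2. Prewarm 50 µg of mitochondria per reaction for ten minutes at 30°C in import buffer with 2 mM ATP and 2 mM NADH. Set up a matching control with the membrane potential dissipated.
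3. Start both reactions with equal amounts of precursor, using your normal dilution from urea.
4. Stop after 5 or 15 minutes by diluting tenfold into ice-cold 0.6 M sorbitol, 20 mM HEPES-KOH, pH 7.4.
5. Digest external protein with 100 µg/ml proteinase K for 30 minutes on ice, then add 2 mM PMSF.
6. Reisolate the mitochondria and run them on a gel beside the input. Look for the shorter, protected band in the energized sample and its absence from the control.

Describe the preparation in your methods, and make no claim about presequence strength from the band's intensity. You don't need an untreated series for this conclusion. If the band appears as you describe, report that the denatured fusion can be imported.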